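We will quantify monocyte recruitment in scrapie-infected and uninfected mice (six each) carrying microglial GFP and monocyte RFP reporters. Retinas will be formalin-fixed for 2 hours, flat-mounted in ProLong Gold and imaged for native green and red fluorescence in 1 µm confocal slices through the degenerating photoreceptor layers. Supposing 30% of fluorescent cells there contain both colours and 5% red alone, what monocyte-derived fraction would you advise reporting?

Let's ask what else glows red here. Photoreceptors contain retinoid-derived fluorophores that emit broadly, including in the RFP channel. A mouse retina holds roughly six million rods against some thousands of phagocytes, so each phagocyte could eat tens to hundreds during degeneration. The fluorescent residue persists, whereas RFP turns over within roughly days. Loaded microglia could therefore easily account for most of our 30%.

Thin optical slices exclude overlapping cells, but this debris really is inside them. Uninfected mice cannot supply the background because their microglia have had no such meal.

We also cannot simply fall back on 5%. Some red objects may be debris or displaced pigment epithelium, and if these are the usual CX3CR1 and CCR2 reporters, true monocytes can express both colours and then lose red as they mature.

We should report no monocyte-derived fraction yet, and particularly not 35%. The double-positive cells are most likely largely debris-laden microglia. Let's image infected mice lacking RFP at identical settings, and separate diffuse reporter from broad-spectrum granules by spectral imaging or far-red anti-RFP staining. Verified RFP cells would estimate recent recruitment, while the total monocyte-derived fraction needs lineage tracing.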